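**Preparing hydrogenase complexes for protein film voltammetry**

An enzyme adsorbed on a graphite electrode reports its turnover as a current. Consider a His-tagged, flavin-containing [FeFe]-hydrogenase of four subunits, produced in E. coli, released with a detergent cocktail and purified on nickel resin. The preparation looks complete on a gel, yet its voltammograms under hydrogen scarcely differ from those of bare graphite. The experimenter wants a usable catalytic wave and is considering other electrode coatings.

Catalytic current depends on the amount of active enzyme in electrical contact with the surface. Detergent lysis can inactivate well over nine-tenths of a multisubunit hydrogenase without preventing its purification, and better adsorption will not repair that loss. Before screening coatings, prepare the enzyme by sonication in a protective buffer.

Begin by saturating the solutions with nitrogen and flushing the pellet with argon. Flush the suspension and extract in turn. Such handling can yield active enzyme on the open bench. For each litre of anaerobic culture, use about 10 mL of 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol and 2 mM flavin mononucleotide (FMN), supplemented with lysozyme and DNase I.

Immerse the probe, maintain an argon blanket and use ice water to stay below 10 °C. Apply 5-second pulses at about 20% amplitude, separated by 5-second rests. A 50 mL suspension takes roughly 20 minutes of pulses, although the proper endpoint is a plateau in released protein or activity. Clarify in sealed tubes for 20 minutes at 20,000 × g and 4 °C, then transfer promptly to nickel resin equilibrated in the buffer minus FMN.

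Establish the specific activities of extract and eluate before making films. Monitor benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer, with nitrogen-saturated buffer as the control. About 20 µg of purified enzyme is a suitable starting amount. Verify hydrogen evolution from reduced methyl viologen as well. Neither assay proves function with physiological partners.

This recommendation has a narrow experimental basis, and some hydrogenases tolerate detergents. Since the cause of inactivation is unresolved, the buffer and sonication should be adopted together. A divided pellet, lysed both ways with identical additives, tests a particular enzyme. Fresh dithionite reportedly prolongs the activity of certain hydrogenases, so compare its presence and absence once resin compatibility is confirmed.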